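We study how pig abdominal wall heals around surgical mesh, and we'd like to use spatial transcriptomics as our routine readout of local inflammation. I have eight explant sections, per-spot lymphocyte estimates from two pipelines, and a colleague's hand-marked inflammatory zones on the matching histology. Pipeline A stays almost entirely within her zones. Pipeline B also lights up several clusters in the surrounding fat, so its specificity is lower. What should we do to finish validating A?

Keep both pipelines until someone has examined that fat. Hand marking can miss whole lymphocyte clusters, in which case B is losing specificity for being right.

Build a review set from three sources. First, pool unmarked spots that either pipeline places more than 1.5 interquartile ranges above its upper quartile for the section. Second, draw an equal number of other spots at random to show the background. Third, include marked spots to show what accepted inflammation looks like.

Crop the histology to each spot, shuffle the crops, and hide their origins and estimates. Ask a pathologist who has not seen the zones to score infiltration as low, middle, or high, coded 1 to 3. Compare candidates against background with a one-sided rank-sum test.

Scores above background and close to the marked spots suggest missed inflammation, although a nonsignificant gap from marked spots does not prove equivalence. In that case, update the reviewed spots and compare the pipelines again. Background-level scores suggest that B is overcalling. How often zones get missed is not well established, so let your own review decide.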